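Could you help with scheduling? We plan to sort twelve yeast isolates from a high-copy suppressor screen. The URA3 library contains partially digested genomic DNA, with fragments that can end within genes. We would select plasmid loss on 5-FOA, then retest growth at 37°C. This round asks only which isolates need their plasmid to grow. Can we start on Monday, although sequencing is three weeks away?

Some of those plasmids may encode proteins with pieces added, and an addition can give a protein abilities it normally lacks. When a fragment stops inside a gene, translation continues into the vector, and the altered end can cause suppression. A tagged subclone may do likewise, misleading anyone who concludes that extra wild-type protein rescues.

That mistake requires a claim about which protein acts, however, and you are asking only whether the plasmid is needed. Losing it removes a fusion just as surely as it removes a normal protein, so an altered end cannot put an isolate in the wrong group.

Start on Monday. Spot each cured isolate beside its plasmid-bearing parent at permissive temperature and 37°C, and record those that lose rescue as plasmid-dependent. Junction sequences would change none of those scores.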